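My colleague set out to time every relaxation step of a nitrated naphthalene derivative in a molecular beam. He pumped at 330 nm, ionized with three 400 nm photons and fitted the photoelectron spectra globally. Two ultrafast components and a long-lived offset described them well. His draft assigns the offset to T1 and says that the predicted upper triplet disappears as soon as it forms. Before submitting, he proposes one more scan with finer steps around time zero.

A photoelectron spectrum shows a state clearly only if the probe can reach the cation state that shares its hole. An upper triplet with a deep hole could hold most of the population for picoseconds while contributing almost nothing. The fit would still look good, and the cascade would seem too fast. His finer scan would have the same weakness.

I would first have him compute the leading configuration of each state, with a separate calculation for the triplets. Any triplet without a low-lying singlet of the same configuration deserves particular attention, as the singlet signals cannot vouch for it.

Next he should take away each excited electron, identify the cation state left behind, and evaluate eKE ≈ 9.3 eV − [E(cation state) − E(excited state)]. Both energies belong at that excited state's geometry. Using the first ionization energy throughout would defeat the purpose. If the electron energy is near or below zero, he should seek an extreme-ultraviolet probe and look at high binding energies.

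Before that beam time, he should run broadband transient absorption in cyclohexane with the same 330 nm pump, at the magic angle, with solvent subtraction and chirp correction. Both experiments need plenty of delays over the first several picoseconds and beyond.

He should then fit individual spectral regions with a sequential model convolved with the instrument response. One band falling as another rises supports transfer, and calculated excited-state absorptions will help identify the product. If comparison with the beam data reveals an intermediate building up, his explanation fails. Because vibrational cooling can look similar, he needs a second solvent and, ideally, gas-phase evidence such as electron diffraction. Solution constants must stay out of his gas-phase table.

The deep-hole account is itself unproven without ionization calculations or the higher-energy measurement. Should every cation state prove comfortably accessible, fast decay or overlapping bands would be the better explanation.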